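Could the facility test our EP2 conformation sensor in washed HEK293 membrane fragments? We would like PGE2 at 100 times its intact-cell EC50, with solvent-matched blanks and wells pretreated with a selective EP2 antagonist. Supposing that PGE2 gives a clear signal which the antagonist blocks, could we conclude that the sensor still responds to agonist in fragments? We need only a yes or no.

A solvent artefact is the obvious concern, but your matched blanks cover it.

You are also borrowing a dose from one preparation for another, which misleads when affinity changes and the conclusion depends on how many receptors are occupied. Prostanoid receptors can need 10 to 30 times more agonist after fragmentation, for unknown reasons. Reports are mixed, so anyone calling your dose saturating would have to check that against a full curve.

Your question, however, is only whether a response exists. Weaker binding could shrink a signal, but could not create one that the antagonist blocks. That result would justify a yes, and we will run the plate as requested.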